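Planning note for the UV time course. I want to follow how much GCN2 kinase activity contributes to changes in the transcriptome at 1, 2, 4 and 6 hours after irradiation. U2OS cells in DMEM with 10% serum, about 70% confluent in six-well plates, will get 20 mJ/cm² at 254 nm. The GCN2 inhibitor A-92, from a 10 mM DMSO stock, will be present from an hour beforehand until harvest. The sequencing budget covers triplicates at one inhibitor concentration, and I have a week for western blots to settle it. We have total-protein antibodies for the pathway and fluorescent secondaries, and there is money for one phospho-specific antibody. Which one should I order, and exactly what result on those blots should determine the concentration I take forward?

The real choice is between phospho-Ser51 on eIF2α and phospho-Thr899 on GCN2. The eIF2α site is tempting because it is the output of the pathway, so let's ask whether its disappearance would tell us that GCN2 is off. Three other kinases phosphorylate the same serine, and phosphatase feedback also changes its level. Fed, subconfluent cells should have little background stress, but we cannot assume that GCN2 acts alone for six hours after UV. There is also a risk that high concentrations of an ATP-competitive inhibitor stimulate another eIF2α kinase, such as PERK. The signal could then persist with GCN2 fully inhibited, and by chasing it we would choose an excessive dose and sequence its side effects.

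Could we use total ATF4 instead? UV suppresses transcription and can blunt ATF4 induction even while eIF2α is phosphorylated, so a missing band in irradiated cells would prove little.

Our single antibody thus has to reveal both too little drug and too much. Seen that way, the shared serine is useful, because unirradiated cells given inhibitor will show whether the drug itself provokes the response we mean to block. Thr899 would be blind to stress arriving through another kinase.

We might still prefer Thr899 as proof of inhibition, and logic alone would not expose the trouble with it. Limited experimental evidence with A-92 indicates that this band can stay strong at doses that already block eIF2α phosphorylation. The reason is unknown and not every laboratory agrees, so our own titration must establish the useful range.

We order anti-phospho-eIF2α Ser51 and run twofold steps from 1.25 to 20 µM against matched vehicle, with and without UV, reading the ratio to total eIF2α at two hours. We choose the lowest dose that removes the UV-induced rise while its inhibitor-only lane stays at baseline, which may be near 5 µM. We then confirm it at 1, 4 and 6 hours. If suppression levels off above baseline, another kinase may supply the remainder, so we take the lowest dose on that plateau and do not chase the residual band.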